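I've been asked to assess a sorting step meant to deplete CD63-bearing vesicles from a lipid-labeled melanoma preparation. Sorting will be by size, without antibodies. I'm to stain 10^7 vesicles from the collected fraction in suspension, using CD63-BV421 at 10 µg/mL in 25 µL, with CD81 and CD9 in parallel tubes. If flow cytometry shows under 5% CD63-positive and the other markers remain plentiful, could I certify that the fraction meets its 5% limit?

The obvious fear is that leftover capture antibody would mask CD63, but this separation uses none.

What bothers me more is certifying scarcity from a single small staining reaction. Whenever success means a low signal, incomplete labeling looks like success. Having plenty of reagent on paper doesn't exclude that, and other targets can't vouch for the one I care about.

Here any missed CD63 vesicle would be credited to the separation. Strong CD81 and CD9 signals would make the depletion look nicely selective, and I could pass a fraction that is well over its limit.

With these melanoma vesicles, at this input and dose, the CD63 percentage in 25 µL can be around a quarter of its value in 100 µL, while CD81 and CD9 stay the same. A reading of 4% could therefore conceal something like 16%. I can't just multiply by four, since the cause is unknown and a sorted fraction may behave differently. Nor can I rely on doubling the antibody, which may change little.

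I'll start CD63 in 100 µL with 1,000 ng of antibody. For each marker I'll compare 25 and 100 µL, crossing 2.5–20 µg/mL with 2.5 × 10^6 to 10^7 vesicles and gating on isotypes at each dose. I'll judge the limit where further antibody, further volume and fewer vesicles all stop adding positives, and state those conditions on the certificate, since even 100 µL may miss some CD63.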